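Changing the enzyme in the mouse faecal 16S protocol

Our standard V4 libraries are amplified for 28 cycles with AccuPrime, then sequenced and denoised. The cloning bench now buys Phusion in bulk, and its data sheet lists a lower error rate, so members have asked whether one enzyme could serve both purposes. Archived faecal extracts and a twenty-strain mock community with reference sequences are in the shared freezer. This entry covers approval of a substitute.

1. Amplify the mock with both enzymes at 28 and 24 cycles. Fidelity does not predict chimera formation, and Phusion may make several times more chimeras despite fewer base errors. Rankings are thinly established, so test locally.
2. Generate all two-parent chimeras of the references. Count reads at least three bases closer to one than to any reference, because routine callers miss many.
3. Divide by total reads, and favour the lower fraction if yield and denoised errors are acceptable. Raw accuracy matters less because denoising removes most wrong bases.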